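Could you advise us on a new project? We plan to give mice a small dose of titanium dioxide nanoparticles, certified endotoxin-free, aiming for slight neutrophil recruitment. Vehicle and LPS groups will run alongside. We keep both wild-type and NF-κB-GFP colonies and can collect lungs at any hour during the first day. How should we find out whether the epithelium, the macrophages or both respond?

The usual fear with particles is bacterial endotoxin, but your certified stock answers that. I would think more about seeking a small response with only a large one to vouch for the method. Anything beneath a detection limit reads as zero, so "less" gets reported as "none".

Something similar happens in mapping where a bacterial regulator binds DNA. At one induction level, a strain can seem to lack sites that appear with more induction, probably because less of its regulator is in the active form.

Your reporter colony invites that mistake, with mildly activated cells as the missing sites. After carbon nanoparticles, anti-GFP staining can be blank in every cell type despite inflammation and bright LPS controls. Poor sensitivity is the likely reason. I suspect titanium dioxide could behave similarly, and staining a few reporter lungs beside the transcript measurements would test that.

Let qPCR of purified cells decide, without requiring any reporter signal. Wild-type mice will do. Find the whole-lung transcriptional peak, isolate type II cells and macrophages then, and collect macrophages at 3 and 6 hours too. Sort the macrophages away from neutrophils, whose transcripts can mimic activation. With four or more independent preparations, look for reproducible increases over time-matched vehicle in several of Cxcl1, Cxcl5, Tnf, Il1b, Nfkbia and Nfkbiz.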